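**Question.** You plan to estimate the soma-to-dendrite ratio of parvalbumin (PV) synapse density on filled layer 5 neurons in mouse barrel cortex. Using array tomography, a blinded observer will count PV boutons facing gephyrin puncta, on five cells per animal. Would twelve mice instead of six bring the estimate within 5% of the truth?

**Model answer.** Every synapse must display one marker to be counted. When such a requirement fails more often in one class, replication merely tightens the estimate around a wrong value. Likewise, timing molecular motors only when their attached beads trace clear circles can favor slow motors, however many are timed.

Gephyrin is undetectable at a fifth to a third of somatic PV synapses, but only about a tenth of dendritic ones. With either number of mice, expect a ratio roughly 10–25% too low.

First redefine a synapse as a synapsin-positive PV bouton within 0.15 µm of GABA-A receptor α1 on the cell. Measure missed synapses separately on soma and dendrites, ideally by electron microscopy. Subtract false positives, divide by each detection rate, and choose animal numbers from the corrected ratios' variability.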